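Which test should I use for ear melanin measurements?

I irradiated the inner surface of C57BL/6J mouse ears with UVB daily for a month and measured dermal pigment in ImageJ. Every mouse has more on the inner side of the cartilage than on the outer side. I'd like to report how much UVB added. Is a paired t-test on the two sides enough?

That test establishes only asymmetry. The shaded dermis can lose melanin while the total stays near normal, so the difference between sides can roughly double the real gain.

You need matched sham-irradiated mice, stained and thresholded alongside yours. Measure dermal melanin area per millimeter of ear length and average per animal. Then report treated/sham ratios, with confidence intervals, for the inner face, outer face and sum. Claim net gain only if the sum increases. The evidence comes from a single laboratory, so check whether your outer face actually falls.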